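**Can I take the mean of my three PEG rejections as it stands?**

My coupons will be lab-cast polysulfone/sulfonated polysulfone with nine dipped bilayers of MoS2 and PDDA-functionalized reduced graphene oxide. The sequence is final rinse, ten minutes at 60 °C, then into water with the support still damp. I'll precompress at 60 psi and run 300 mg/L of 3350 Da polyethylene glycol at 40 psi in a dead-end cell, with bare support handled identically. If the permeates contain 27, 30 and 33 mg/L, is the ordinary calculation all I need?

**Best answer:** Yes. Rejection is one minus the permeate concentration divided by the feed concentration. Your supposed readings give 91%, 90% and 89%, for a mean of 90% and a sample standard deviation of one percentage point.

The time to worry about such numbers is when a layer-by-layer MoS2 coating on this support goes into water without ever having been dried. Part of the film can then lift off and float away, leaving you to measure a mixture of coated and exposed surface.

Your sequence includes ten minutes at 60 °C before immersion, which is the treatment that largely prevents that peeling. Whether it works through closer contact between film and support or through heat rearranging the polymer is unsettled, but your coupons get both the drying and the heat. Their supports also stay damp, and your bare control shares their history, so the comparison is fair.

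Run the experiment as written. With those readings, report 90 ± 1% rejection for the three coupons, next to the value for the bare support.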